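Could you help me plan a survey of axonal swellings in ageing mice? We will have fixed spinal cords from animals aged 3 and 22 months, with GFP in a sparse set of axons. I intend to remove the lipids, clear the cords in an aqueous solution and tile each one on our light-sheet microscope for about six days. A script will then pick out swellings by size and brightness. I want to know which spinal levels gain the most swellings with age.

Your script needs a swelling to look the same on day six as on day one. In plain matching solution, GFP in cleared mouse cord is dimmer in the regions imaged late, so faint swellings could be missed there and those levels could appear spared. Adding EDTP (Quadrol) reduces the fading, and the signal looks stable for about a week of tiling.

After lipid removal, equilibrate the cords in 25% urea, 22.5% sucrose, 22.5% antipyrine, 10% triethanolamine and 1% EDTP, all by weight. Make the 2% mounting agarose in this same solution. If your imaging bath is aqueous, adding EDTP there may guard against washout, though that benefit has not been shown.

Since you score swellings by size, check tissue dimensions with the additive present, and measure the refractive index too. GFP can still bleach, so choose the lowest exposure that resolves thin axons.

Prepare both age groups in the EDTP medium, and run them with one set of acquisition and detection settings.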